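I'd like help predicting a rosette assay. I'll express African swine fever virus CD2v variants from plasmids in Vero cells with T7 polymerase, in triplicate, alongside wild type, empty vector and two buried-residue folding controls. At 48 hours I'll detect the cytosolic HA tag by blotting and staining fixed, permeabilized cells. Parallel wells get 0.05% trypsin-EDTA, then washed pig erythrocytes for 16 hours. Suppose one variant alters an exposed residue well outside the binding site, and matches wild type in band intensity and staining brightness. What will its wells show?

Its wells should show rosettes much like wild type, with pig erythrocytes clustered around expressing cells. Empty vector should give none, and the folding controls few or none.

An exposed residue far from the binding site is unlikely to disturb either the fold or the contact with erythrocytes. Blots and permeabilized staining measure total protein, so could this variant be trapped inside the cell? That would usually require misfolding or loss of a trafficking signal, and nothing about this substitution or its normal abundance suggests either. The mild trypsin treatment is shared with wild type, so it should not skew the comparison. Expect similar rosette numbers and sizes, within the scatter of your triplicates.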